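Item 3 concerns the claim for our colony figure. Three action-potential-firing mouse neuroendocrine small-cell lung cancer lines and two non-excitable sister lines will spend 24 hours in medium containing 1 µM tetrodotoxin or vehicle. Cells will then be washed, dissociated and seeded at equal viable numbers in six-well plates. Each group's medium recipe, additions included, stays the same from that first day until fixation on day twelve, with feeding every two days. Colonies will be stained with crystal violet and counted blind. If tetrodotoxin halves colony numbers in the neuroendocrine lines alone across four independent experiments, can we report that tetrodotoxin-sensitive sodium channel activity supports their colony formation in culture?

Your claim depends first on when the channels are blocked. A 24-hour pretreatment followed by washout would test only a lasting consequence of brief silencing, because tetrodotoxin binding is reversible. However, your additions stay the same until fixation, so the toxin is present during attachment and growth. Feeding every two days makes substantial loss of activity unlikely, and 1 µM comfortably blocks the sensitive channel subtypes.

Fewer colonies could also come from seeding fewer living cells after the first day's exposure, but you equalise viable numbers. Treated cells might still attach or survive less well after plating, or divide too slowly to reach countable size. Those are all ways of failing to form a colony, and your wording does not choose among them. Neuroendocrine cells can adhere loosely and be lost during staining, but each line is compared with its own identically handled vehicle group, so that tendency alone would not produce the difference.

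General toxicity or something in the solvent is the other serious rival. The vehicle group covers the solvent, and unaffected sister lines argue against a broadly harmful preparation. Those lines differ in more than excitability, so they could not establish the target by themselves, but tetrodotoxin is highly selective at this concentration and the responding cells are known to fire. Three lines make a clonal peculiarity unlikely, while blind counting and four independent experiments address scorer bias and an unlucky plating. You also stop short of claiming that firing itself is the mechanism, or that the effect extends to tumours.

Yes. If the result comes out as described, report that tetrodotoxin-sensitive sodium channel activity supports colony formation by these neuroendocrine lines in culture. I am confident the design justifies that statement, and you can run it as planned.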